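A nature video is meant to give psychologists a neutral baseline for procedures that induce feelings of detachment. Yet watching one alone in dim light is itself mildly detaching, so the procedure looks weaker than it is.

Fly researchers block a neuron's output with tetanus toxin and compare its branches with those of neurons carrying an inactivated version. That version can shift branching slightly too, possibly through leftover activity. Both baselines travel part of the way with the treatment.

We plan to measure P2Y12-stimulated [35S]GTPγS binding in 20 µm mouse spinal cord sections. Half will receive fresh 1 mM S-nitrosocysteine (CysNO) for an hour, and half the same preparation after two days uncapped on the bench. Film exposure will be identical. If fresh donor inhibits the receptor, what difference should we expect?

The only reference is something presumed to do nothing. Any effect it shares with the treatment vanishes on subtraction.

| Treatment | Reference | Missing comparison |
|---|---|---|
| Detachment procedure | Video | Viewers' starting state |
| Active toxin | Inactivated toxin | Neither toxin |
| Fresh CysNO | Old CysNO | Untreated sections |

Suspect a shrunken or reversed difference. In rat brain sections, CysNO aged this way nearly abolishes receptor-stimulated binding, probably through decomposition products, whereas fresh donor reduces P2Y12 responses and enhances muscarinic ones. Spinal cord needs its own check.

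Run the old stock as a separate treatment beside untreated and pH-matched vehicle sections, across several receptors. Reject it as a control if it suppresses them. To establish specificity, see whether 1 mM dithiothreitol during labelling reverses the fresh donor's effect, and whether fresh S-nitrosoglutathione reproduces it.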